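A challenge that is repeated or sustained often achieves less than one newly applied, probably because living systems adjust. In infected cell cultures, a drug that blocks compartment acidification can sharply lower virus yield when introduced during rapid replication, yet leave it normal when present all along. Compensation by the cells is one unproven explanation.

Similarly, volunteers who brood after a first staged social ordeal may not brood after another, weeks later, perhaps because it is familiar. They still report stress and their hearts still race, so routine checks suggest that the procedure has worked. In both settings, exposure history changes the answer.

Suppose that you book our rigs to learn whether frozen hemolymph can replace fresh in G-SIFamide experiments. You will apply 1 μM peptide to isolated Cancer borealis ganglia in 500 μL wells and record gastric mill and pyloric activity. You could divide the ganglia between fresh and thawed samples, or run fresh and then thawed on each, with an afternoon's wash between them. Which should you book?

In the second arrangement, thawed material always reaches a circuit that knows the stimulus, like the long-treated culture or the returning volunteer. A poor gastric mill response would be blamed on freezing, and you might discard usable stocks. Pyloric acceleration, like the racing heart, would seem to vouch for the preparation. Unlike the culture, however, the ganglion needs no continuing drug to stay insensitive, so retiming the addition within the day is no solution.

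We advise dividing the ganglia. One application of G-SIFamide in hemolymph, or at 10 μM in saline, suppresses subsequent gastric mill activation for hours without abolishing the pyloric response. The mechanism is unknown. Randomize each ganglion to fresh or thawed hemolymph, and record 15 minutes without peptide and 15 with it. Discard the first minute and score four 200-second segments. Look for inferior cardiac neuron bursts lasting at least one second, without requiring strict alternation of the lateral and dorsal gastric neurons, and compare the groups using one rhythmic fraction from each ganglion.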